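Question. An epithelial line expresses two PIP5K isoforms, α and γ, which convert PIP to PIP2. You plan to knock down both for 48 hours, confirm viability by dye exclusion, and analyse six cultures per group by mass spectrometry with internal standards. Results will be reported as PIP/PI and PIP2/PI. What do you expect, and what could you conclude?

Model answer. Both readouts depend on a denominator that the treated cells themselves make. If treatment reduces a denominator, steady quantities appear to rise and declining ones can appear steady. For example, the drug CHIR99021 can reduce the total amount of its target kinase, raising the phosphorylated fraction without adding any phosphorylated protein.

Here the vulnerable quantity is PI, which double knockdown can lower even in viable cells. The size, cause and generality of that fall are unknown. I would therefore be unsurprised by raised PIP/PI and nearly flat PIP2/PI. If PI and PIP2 both fell to 0.8 of control with PIP unchanged, the ratios would be 1.25 and 1.0.

That pattern would establish neither substrate accumulation nor compensation, since internal standards correct only for recovery. I would first compare PI over its standard in identically seeded cultures, using counts to separate fewer cells from less PI per cell. If PI shifted, I would normalise to independent input, and declare the change undetermined if that proved too noisy. I would then apply a pan-PIP5K inhibitor dose series for about 30 minutes, confirming stable PI before interpreting ratios.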